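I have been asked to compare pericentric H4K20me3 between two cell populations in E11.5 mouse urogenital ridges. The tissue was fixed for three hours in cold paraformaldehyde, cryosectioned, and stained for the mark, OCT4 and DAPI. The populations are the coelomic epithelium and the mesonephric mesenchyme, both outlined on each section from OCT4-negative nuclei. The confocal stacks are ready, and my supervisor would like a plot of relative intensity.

Routine fixation can hide pericentric marks in one cell type while leaving its neighbours brightly stained. The case I know is the primordial germ cell around E11.5, where H3K9me3 and H4K20me3 can look almost gone despite being merely reduced. If germ cells were in my comparison, I would post-fix new sections for 30 minutes at 37 °C and seek agreement from nuclear spreads, since citrate retrieval alone would not settle it.

The age, organ and mark all fit, so I looked again at which nuclei I am measuring. Both groups are OCT4-negative somatic cells, and somatic cells stain normally in these preparations. No germ cell contributes to either side of my ratio. I therefore have no reason to remake the slides.

I will use the existing stacks, checking that acquisition settings match and that the foci are unsaturated. After subtracting background, I will take mean intensity across each nucleus and within its DAPI-dense signal regions. Then I will calculate the epithelium-to-mesenchyme ratio within each section, average it for each embryo, and plot those values.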